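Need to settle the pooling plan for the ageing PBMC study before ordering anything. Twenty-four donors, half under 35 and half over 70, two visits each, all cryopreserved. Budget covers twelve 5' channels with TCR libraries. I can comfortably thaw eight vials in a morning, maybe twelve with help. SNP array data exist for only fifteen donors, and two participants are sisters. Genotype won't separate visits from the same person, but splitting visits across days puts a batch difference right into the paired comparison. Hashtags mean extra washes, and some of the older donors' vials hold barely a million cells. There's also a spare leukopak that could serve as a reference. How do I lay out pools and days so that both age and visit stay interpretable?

Keep each donor's visits on the same day but in different pools, and demultiplex by genotype without hashtags.

- Run six days of eight vials, with two young and two older donors daily, balancing sex where possible.
- Make two pools daily, one channel each. Pool A gets visit one from one young and one older donor and visit two from the other two. Pool B gets the reverse.
- Separate the sisters by day, and allow at most two ungenotyped donors daily. Use souporcell or Vireo, and array the missing nine from leftover cells. Failing that, pair ungenotyped donors of opposite sex.
- Pool equal live counts and target 16,000 to 20,000 cells per channel on GEM-X, giving roughly 4,000 singlets per sample.

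Use the leukopak for a thawing rehearsal, since balanced days make a reference unnecessary.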